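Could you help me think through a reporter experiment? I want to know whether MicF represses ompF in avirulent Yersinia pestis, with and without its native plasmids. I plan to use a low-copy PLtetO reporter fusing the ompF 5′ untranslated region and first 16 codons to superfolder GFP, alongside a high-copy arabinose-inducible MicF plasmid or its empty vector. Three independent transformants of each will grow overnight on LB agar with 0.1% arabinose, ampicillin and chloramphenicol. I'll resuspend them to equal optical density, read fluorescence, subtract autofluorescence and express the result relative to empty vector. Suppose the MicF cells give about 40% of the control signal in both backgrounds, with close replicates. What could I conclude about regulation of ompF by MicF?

You could conclude that overexpressed MicF represses the ompF fusion about 2.5-fold, and that this repression does not require the native plasmids. Because PLtetO replaces the ompF promoter, the result supports post-transcriptional regulation through the 5′ untranslated region or first 16 codons.

Could MicF be dimming the reporter regardless of its ompF sequence? It would have to cut promoter activity, plasmid copy number or GFP output by more than half, which is unlikely. MicF is a short, untranslated RNA that places little burden on the cell, and it acts by pairing with particular messages. Your control shares the vector backbone, arabinose and antibiotics, and reading at equal optical density accounts for differences in growth yield. Meanwhile, the fusion contains the very region where MicF pairs with ompF in E. coli to block translation, making repression through that sequence much the likeliest explanation.

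Report that induced MicF reduced ompF–GFP expression by about 60% in both backgrounds, giving the mean and spread of the three transformants for each.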